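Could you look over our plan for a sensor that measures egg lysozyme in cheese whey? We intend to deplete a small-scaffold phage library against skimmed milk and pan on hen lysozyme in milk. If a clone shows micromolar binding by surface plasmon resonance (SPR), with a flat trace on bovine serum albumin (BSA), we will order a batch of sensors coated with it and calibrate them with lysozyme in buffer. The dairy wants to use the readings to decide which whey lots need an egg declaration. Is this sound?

Qualifying a clone on lysozyme and BSA is customary, but it leaves out α-lactalbumin, a lysozyme relative abundant in both your blocker and your whey. If the sensor binds it, lots could be misclassified, and a calibration in buffer would never show you.

Milk depletion doesn't rule this out. Lysozyme binders on the oligomer-prone L35Ae 10X scaffold can come through it and still bind immobilised, calcium-depleted α-lactalbumin about as tightly as lysozyme. How they get through is unknown, and a monomeric binder or the calcium-loaded protein might behave differently. You therefore need your own measurements before ordering, even if milk-only wells look clean.

1. Buy purified bovine α-lactalbumin and check its calcium state. Match its condition to your whey, allowing for any heating or acidification. Your decision should rest on that form. Check for other close relatives in the whey as well.
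2. Put lysozyme, α-lactalbumin and BSA on parallel SPR surfaces, and inject each lead at 0.078–10 µM.
3. Inject the unselected scaffold at up to 10 µM on all three, to learn whether any binding predates selection.
4. Set the two affinities beside each other for every lead. A modest preference may be inadequate, since α-lactalbumin will far outweigh traces of lysozyme.
5. Run a competition ELISA on lysozyme-coated wells with a blocker containing no α-lactalbumin. Pre-incubate subsaturating binder with buffer, free lysozyme, BSA or native α-lactalbumin in a series reaching about 100 µM. Loss of signal with α-lactalbumin but not BSA confirms cross-reactivity. Loss with lysozyme only supports selectivity. If free lysozyme has no effect, suspect binding to the plastic or adsorbed protein.

These tests expose cross-reactivity without curing it. If all leads fail, start by trying a non-dairy blocker and counter-selection on purified α-lactalbumin, then retest. Hold the sensor order until a clone discriminates well enough at the α-lactalbumin level in your whey.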